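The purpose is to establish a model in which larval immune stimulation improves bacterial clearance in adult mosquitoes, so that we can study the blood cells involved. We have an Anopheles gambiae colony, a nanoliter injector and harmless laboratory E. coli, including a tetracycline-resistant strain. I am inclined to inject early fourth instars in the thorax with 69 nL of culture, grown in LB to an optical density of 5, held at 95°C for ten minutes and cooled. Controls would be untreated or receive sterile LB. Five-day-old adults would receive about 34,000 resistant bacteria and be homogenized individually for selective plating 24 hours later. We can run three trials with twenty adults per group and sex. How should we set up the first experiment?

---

An optical density of 5 means a few billion E. coli per milliliter, so 69 nL delivers roughly two or three hundred thousand cells. That is ample material, and peptidoglycan survives 95°C, so the larvae should detect it. The doubt is how long the effect lasts. Between an early fourth instar and a five-day-old adult lie more than a week and metamorphosis. Dead bacteria provide one pulse that can be engulfed and degraded, whereas live ones can multiply, keep shedding peptidoglycan and persist into the adult. With only heated culture, we risk a negative result in a system that would have responded to infection.

Would live bacteria spoil the readout? If larvae receive the tetracycline-sensitive strain and adults the resistant one, selective plates will count only the challenge. Persistence would prevent us from calling the effect immune memory, but our aim is improved clearance, which does not require that claim.

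Selective death could also produce lower counts. If injection kills the weaker larvae, the surviving adults may clear bacteria better without having been stimulated at all. Sterile LB accounts for the wound and the medium, but not for extra deaths from a dense bacterial suspension, whether live or heated. We need to know those losses to interpret a benefit.

Colony counts will scatter widely, though sixty adults per group and sex should cope. If the standard deviation were 0.7 log units, the standard error of a difference would be about 0.13, making a consistent threefold effect detectable.

For the first experiment, we should add live, tetracycline-sensitive E. coli as the main treatment, alongside heated aliquots of the same culture, LB and untreated larvae, and record survival through emergence and challenge in every group. The adult challenge and three trials can stay as proposed. Heated cells may work, but we can be moderately confident that live infection gives us the better chance of a usable model.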